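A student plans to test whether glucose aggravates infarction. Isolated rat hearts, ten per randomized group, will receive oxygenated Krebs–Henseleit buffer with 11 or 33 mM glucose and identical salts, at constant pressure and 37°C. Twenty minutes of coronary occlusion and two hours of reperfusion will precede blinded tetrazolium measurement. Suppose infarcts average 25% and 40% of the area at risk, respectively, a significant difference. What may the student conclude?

Tetrazolium measurement was developed for myocardium and relies on living tissue retaining dehydrogenases and cofactors while dead tissue loses them. Buffer-perfused rat hearts meet that requirement, and two hours of reperfusion is normally enough for washout. Extra glucose could conceivably alter staining by supporting reducing capacity, but that would tend to make tissue look more viable, and it cannot restore cofactors to ruptured cells. It is a poor explanation for larger infarcts. Expressing injury relative to the area at risk also accounts for differences in the territory occluded.

The perfusion method assumes a roughly isotonic buffer, and here the groups do differ. With identical salts, the extra 22 mM glucose adds about 22 mOsm/l to roughly 300, a rise of about 7%. This could slightly change cell volume, coronary flow and contraction. To explain the result, however, it would have to enlarge infarcts by 15 percentage points, or 60% in relative terms. Swelling and membrane rupture are important in reperfusion injury, and modest extracellular hyperosmolarity tends to oppose them. Its expected effect is therefore small or protective, making it an unlikely source of so much additional necrosis. An arm containing 11 mM glucose plus 22 mM mannitol would test this directly, and would be useful if the work goes on to claim a particular metabolic mechanism.

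The student may conclude that raising perfusate glucose from 11 to 33 mM aggravates infarction in this isolated rat heart model, from 25% to 40% of the area at risk. The effect does not require circulating hormones, blood cells or central nervous input. Glucose itself is the likeliest cause, although the design does not formally separate its metabolic and osmotic actions. The result does not identify a pathway or establish the same effect in chronic diabetes or in patients.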